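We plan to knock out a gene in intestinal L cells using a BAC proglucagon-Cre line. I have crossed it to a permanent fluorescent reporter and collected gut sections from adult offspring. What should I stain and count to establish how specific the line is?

Use GLP-1, vimentin and α-smooth muscle actin, and treat the lamina propria as a primary compartment alongside the epithelium. After birth, this line also labels hormone-negative mesenchyme in villus cores, which can apparently cause a knockout phenotype itself. Endocrine, neuronal and leukocyte stains would leave it unidentified. Across many villi, count labelled, GLP-1-negative spindle cells lying beneath the epithelium and carrying either mesenchymal marker. Specificity is labelled GLP-1 cells divided by all labelled cells in both compartments. The stromal share is poorly established, so measure it in your own animals.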